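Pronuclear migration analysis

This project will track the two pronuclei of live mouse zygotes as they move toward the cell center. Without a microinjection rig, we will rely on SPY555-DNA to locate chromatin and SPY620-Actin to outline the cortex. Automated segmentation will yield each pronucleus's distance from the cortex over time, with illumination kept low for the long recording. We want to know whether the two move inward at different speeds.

Try removing the zona pellucida before staining, since intact mouse zygotes reportedly label much more weakly with these dyes, which could undermine segmentation. Dip about 10 briefly in acid Tyrode's and rinse promptly in KSOM. Stain them alongside intact siblings for 1.5 hours, with DNA dye at 1:1,000 and actin dye at 1:2,000. Compare both channels, background subtracted, at matching stages and identical unsaturated settings, then follow cleavage. If stripping supplies clearly more of the signal we need and division stays normal, we will adopt it and choose exposures on stripped zygotes. Failing that, we will track intact ones.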